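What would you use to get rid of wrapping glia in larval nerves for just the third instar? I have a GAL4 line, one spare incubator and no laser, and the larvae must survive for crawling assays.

I'd use your GAL4 with tub-GAL80ts to drive UAS-hid, or hid plus reaper for stronger killing. Collect eggs for four hours, raise the larvae at 18°C, then shift them to 30°C at the second-to-third instar moult, roughly six days later. Stage by spiracles and mouth hooks, and assay after 24 to 36 hours, before wandering. With only one incubator, run synchronised batches and change its setting, moving the larvae onto prewarmed food.

Pilot the timing first, because GAL80 inactivation and cell death take hours. Dissect at 12, 24 and 36 hours and stain for cleaved Dcp-1, with anti-HRP to check the axons. Confirm loss with a GAL4-independent glial marker or electron microscopy, since disappearing UAS-GFP alone doesn't prove death. If killing comes too late, shift in late second instar. If the cells resist apoptosis, try UAS-diphtheria toxin A, although any leak is more dangerous.

Check your driver's CNS expression too. For example, nrv2-GAL4 also labels central glia, whose loss could affect crawling and survival, so it needs a suitable GAL80 to spare them.

Include driver-only and effector-only controls given the same shift, and dissect unshifted larvae to check for leak. Let all groups settle at the assay temperature for the same time, since temperature strongly affects crawling speed.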